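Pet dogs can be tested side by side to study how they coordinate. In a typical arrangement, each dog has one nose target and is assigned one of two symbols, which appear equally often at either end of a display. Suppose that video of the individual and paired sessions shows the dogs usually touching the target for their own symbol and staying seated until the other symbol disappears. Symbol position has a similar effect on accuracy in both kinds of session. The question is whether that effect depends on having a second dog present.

The dogs stay seated for the other symbol even when tested individually. This matters because an animal schooled only in choosing between two targets may touch a lone target on every trial. Its accuracy is then 50% wherever the symbol appears, and it must learn to withhold before its solo score can be interpreted. These dogs already respond selectively, so the ordinary analysis applies.

Compute each dog's accuracy when the symbol appears on the side of its assigned target, and subtract its accuracy when the symbol appears opposite. Then model correct and incorrect trials with a binomial mixed model, including compatibility, session type, their interaction and a random effect for dog. Report confidence intervals throughout.

If the individual effect is clearly above zero, the straightforward reading is right, and a second dog is unnecessary to produce it. This does not show that dogs are unable to represent a partner's actions. The wider evidence is mixed, so check whether the result holds across dogs and in a fresh set of sessions before generalising.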